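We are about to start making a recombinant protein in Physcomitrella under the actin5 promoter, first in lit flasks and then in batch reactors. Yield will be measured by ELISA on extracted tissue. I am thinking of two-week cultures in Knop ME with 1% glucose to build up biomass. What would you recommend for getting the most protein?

Leave out the glucose and grow in illuminated, sugar-free Knop ME. In the actin5 line where the effect is known, glucose lowers measurable product per gram roughly fifteenfold by two weeks and adds no detectable biomass. Sucrose also costs that line its product by weeks two to three. Plan on yours being susceptible.

For more protein, try the auxin NAA at 10 µM alongside an untreated culture. In your reactors, add it on day 3, which can double total product, and harvest at the peak, around days 7 to 9.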